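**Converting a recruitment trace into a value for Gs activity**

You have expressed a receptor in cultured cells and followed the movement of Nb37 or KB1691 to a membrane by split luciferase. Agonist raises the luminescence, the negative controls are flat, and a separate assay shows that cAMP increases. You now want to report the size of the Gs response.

The usual choice is the vehicle-subtracted peak, but both sensors also pick up Gq/11 activation when a receptor engages both families, as VIPR1 does at the plasma membrane. Neither flat controls nor rising cAMP excludes this.

To fix it, incubate cells with 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes at 37°C, then stimulate and read without removing it. Quantify Gs as the baseline-normalized agonist response minus vehicle, both with inhibitor present. Compare against DMSO-pretreated cells for every receptor and compartment, since the unwanted share varies.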